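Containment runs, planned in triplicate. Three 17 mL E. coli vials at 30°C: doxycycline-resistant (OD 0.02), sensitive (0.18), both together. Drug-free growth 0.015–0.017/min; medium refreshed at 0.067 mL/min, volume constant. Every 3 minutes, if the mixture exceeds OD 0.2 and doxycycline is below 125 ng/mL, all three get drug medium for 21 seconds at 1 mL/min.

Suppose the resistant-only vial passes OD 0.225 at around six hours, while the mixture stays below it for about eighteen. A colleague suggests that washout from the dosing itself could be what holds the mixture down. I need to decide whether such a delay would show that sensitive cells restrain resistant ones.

Yes, a delay that repeats across the triplicates would show that sensitive cells restrain resistant ones.

Washout cannot explain it, because all three vials get identical pulses. The resistant-only vial starts with the same resistant population, receives the same drug and dilution, and still escapes at six hours. Even dosing every cycle adds only about 0.007/min to the baseline dilution of 0.004/min, for a total of 0.011/min, below the drug-free growth rate.

If resistant cells grew equally well in the mixture, they alone would take it past OD 0.225 by about six hours. Staying below that for eighteen means the sensitive cells slow them, roughly tripling the containment time.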